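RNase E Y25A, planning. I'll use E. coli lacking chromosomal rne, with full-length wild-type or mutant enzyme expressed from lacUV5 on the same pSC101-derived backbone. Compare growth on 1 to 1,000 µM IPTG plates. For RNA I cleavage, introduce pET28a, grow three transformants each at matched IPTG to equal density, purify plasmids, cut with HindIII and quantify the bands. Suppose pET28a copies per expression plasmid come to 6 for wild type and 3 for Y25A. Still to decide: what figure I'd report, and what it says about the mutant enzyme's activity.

I'll work out the direction first. RNA I inhibits replication of pET28a's ColE1-type origin, and RNase E initiates its decay. Slower cleavage therefore means more RNA I and fewer plasmids. The pSC101 origin doesn't use RNA I, making it a reasonable reference, with band intensities divided by fragment length.

I do notice that pET28a carries lacI, whose product represses the lacUV5 promoter driving RNase E. Could that create the difference? Fewer pET28a copies would mean less repressor and more mutant enzyme, so this feedback would narrow the gap rather than produce it. It does mean that IPTG doses from plates without pET28a may not transfer exactly.

I also wonder whether Y25A is simply less abundant. That would probably require a substantial shortfall despite the same promoter, backbone and induction. It seems less likely than impaired cleavage, and an immunoblot of these cultures would distinguish them.

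I'd report a relative pET28a copy number of 0.5 for Y25A, or 3 versus 6 per expression plasmid, at the stated IPTG concentration. That indicates reduced RNA I cleavage in vivo. I wouldn't translate it into exactly half the catalytic activity, because copy number is an indirect readout that needn't scale linearly with cleavage rate.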